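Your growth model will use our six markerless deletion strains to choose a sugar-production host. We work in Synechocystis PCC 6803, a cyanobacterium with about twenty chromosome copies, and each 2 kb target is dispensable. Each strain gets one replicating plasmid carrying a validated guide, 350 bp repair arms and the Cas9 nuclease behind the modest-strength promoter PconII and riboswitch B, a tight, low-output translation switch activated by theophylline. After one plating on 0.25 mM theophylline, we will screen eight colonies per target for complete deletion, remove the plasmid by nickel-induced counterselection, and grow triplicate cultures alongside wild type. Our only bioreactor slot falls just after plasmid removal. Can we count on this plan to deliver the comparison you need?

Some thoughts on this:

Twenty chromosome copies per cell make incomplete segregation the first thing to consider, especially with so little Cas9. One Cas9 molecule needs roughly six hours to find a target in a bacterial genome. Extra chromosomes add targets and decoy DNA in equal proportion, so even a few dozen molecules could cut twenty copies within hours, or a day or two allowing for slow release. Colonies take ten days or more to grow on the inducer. That sounds like ample time, but do we actually have a few dozen active molecules? A modest promoter and a low-output switch multiply together, and each cut can be repaired from an intact sister while replication adds fresh targets. Recutting might win that race, or repair might, and we lack the rates to calculate which. It takes experiments to settle it, and the limited results so far suggest that PconII cassettes generally edit poorly. What tends to work is keeping riboswitch B for its tightness and driving it with the strong Ptrc promoter, including its 5′ untranslated region and the constant region before the switch.

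Poor editing would be costly. If one colony in ten is fully deleted, eight picks deliver all six strains only about 3 percent of the time.

We should not count on this plan, and should rebuild with the Ptrc cassette. We can first check on one target that theophylline kills heavily and leaves edited survivors, then confirm every deletion by PCR before curing. That is likely, though not certain, to deliver the set.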